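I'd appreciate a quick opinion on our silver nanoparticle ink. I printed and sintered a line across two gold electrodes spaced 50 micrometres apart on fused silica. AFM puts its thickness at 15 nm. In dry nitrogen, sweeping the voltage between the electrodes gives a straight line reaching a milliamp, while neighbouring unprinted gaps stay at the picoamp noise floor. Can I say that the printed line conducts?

Reading a slope as conduction is standard, but can mislead when an AFM tip sits within roughly 20 nm of a conductive substrate, where leakage can supply the current. That range varies between labs and can be much shorter, so for such measurements you would check your cutoff with insulating and conducting reference particles.

Your current, however, travels 50 micrometres sideways over silica, and the empty gaps are silent. The 15 nm thickness is not your electrode separation. Fit G = dI/dV and report that the line conducts.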